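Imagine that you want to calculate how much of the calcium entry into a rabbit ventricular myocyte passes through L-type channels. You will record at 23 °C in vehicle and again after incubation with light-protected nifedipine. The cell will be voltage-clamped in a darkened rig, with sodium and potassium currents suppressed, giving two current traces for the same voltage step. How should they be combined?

Write the control current as L + R, where L is L-type current and R is the remainder. Blocking a fraction f leaves (1 − f)L + R, so control minus treated equals fL.

This reasoning fails when the drug adds its own signal, as nifedipine does in Fura-2 imaging of WI-38 fibroblasts. Your traces are direct cardiac currents obtained without ultraviolet light, so that extra term is unnecessary.

Use a near-saturating dose so that f approaches one, allow for rundown, and subtract as usual. Integrate the difference to obtain the charge carried by L-type channels.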